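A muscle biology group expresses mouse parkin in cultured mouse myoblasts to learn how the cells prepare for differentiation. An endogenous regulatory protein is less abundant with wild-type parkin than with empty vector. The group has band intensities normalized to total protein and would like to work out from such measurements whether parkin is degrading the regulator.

At steady state, band intensity is proportional to s/k, where s is the synthesis rate and k is the decay constant. Let repression multiply s by a, and let ligase activity multiply k by b. With empty vector (EV) set to one, wild type (WT) gives a/b.

A catalytic cysteine mutant is meant to reset only b to one. However, it can reset a too, so the band can recover completely even when parkin never degraded the target.

Repression requires access to DNA, whereas cytoplasmic degradation does not. Intact parkin with an N-terminal nuclear export signal (NES) therefore ideally gives 1/c, where c is its own effect on decay. The retained effect is:

R = (EV − NES)/(EV − WT) = (1 − 1/c)/(1 − a/b).

Pure repression gives zero. Values near or above one mean that a cytoplasmic mechanism suffices, and intermediate values suggest both mechanisms or incomplete export. Because c can exceed b, R is not degradation's share.

Test the assumptions by confirming nuclear depletion, matching parkin levels, and checking that the fusion loses any mRNA repression. Nuclear degradation would also give zero, and the approach is unvalidated in myoblasts, so add half-life and promoter measurements.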